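A worm biologist would naturally assume that if a diet lengthens life, the standard survival test will notice. But at 25°C, diets mostly affect young adults. The survival curves later converge or cross, and a test that accumulates evidence over all ages can come up empty.

A colleague filming those worms might expect any change of gait to alter total bending. Yet undulation tends to rise as turning falls, leaving the sum almost untouched. Both people have added up things that needed to be seen separately.

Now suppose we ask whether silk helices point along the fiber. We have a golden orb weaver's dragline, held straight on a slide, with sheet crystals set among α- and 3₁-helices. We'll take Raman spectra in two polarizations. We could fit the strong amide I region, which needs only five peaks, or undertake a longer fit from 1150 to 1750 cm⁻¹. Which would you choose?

Ask what gets added up. The short fit assigns both helices to one peak, and a sum keeps only what is left after its terms have fought it out. Think of α-helices as undulation, or the early survival advantage: when aligned, they make amide I polarization positive. Aligned 3₁-helices supply the counterweight, being almost equally negative. Together they can pass for randomly oriented helices. We have only one silk where that is the likely story, so we must test ours.

Take the longer fit. It includes amide III, which balances at a different mixture. Compare the polarizations at 1266 and 1241, and also at 1416 cm⁻¹, never trusting 1241 by itself, because sheets appear there. Unless those bands are convincingly isotropic too, don't call the helices random.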